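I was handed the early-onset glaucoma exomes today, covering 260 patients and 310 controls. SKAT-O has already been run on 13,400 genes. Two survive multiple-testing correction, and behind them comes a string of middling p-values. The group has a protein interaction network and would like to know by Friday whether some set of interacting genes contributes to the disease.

HotNet2 suits this, but it mostly just filters the genes I heat, so my shortlist decides the outcome. Two hits may not even run. Local FDR inflection points are erratic, and heating 50 or 100 genes could make most reported members false.

I'll compute Benjamini–Hochberg q-values across all 13,400 tests and keep network genes with q < 0.5. If that leaves fewer than 20, as I expect, I'll take the 20 best-ranked network genes, significant or not. They get −log p, and everything else gets zero.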